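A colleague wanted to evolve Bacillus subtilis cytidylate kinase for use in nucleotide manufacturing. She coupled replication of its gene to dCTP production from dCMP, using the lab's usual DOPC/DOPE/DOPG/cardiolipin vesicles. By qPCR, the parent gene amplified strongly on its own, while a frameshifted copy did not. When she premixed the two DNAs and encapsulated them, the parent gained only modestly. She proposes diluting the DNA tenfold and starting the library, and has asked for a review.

Dilution helps if the two genes are sharing vesicles, but her experiment cannot show that this is the cause. The nucleotide product may also be passing between vesicles. Its charge does not guarantee retention, and a frameshifted gene could then replicate even as the sole occupant of its compartment.

She should first load each gene into its own batch, finish the last thaw, and only then combine equal amounts. Unmixed portions should run alongside, all with DNase in the outer solution. Gene-specific qPCR gives fold amplification as E^(Ct_start − Ct_end), where E is 2 for perfect doubling. Extra amplification of the frameshifted gene in the combined sample reveals cross-feeding.

I recommend running this in replicate with her present membrane and a less permeable one containing 30 mol% cholesterol. For 10 mg, she needs 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. Expect partial relief, with the benefit for her enzyme still unproven. She should choose by the parent-to-frameshift amplification ratio, provided recovery is adequate. If that ratio then falls with premixed DNA, dilution is justified.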